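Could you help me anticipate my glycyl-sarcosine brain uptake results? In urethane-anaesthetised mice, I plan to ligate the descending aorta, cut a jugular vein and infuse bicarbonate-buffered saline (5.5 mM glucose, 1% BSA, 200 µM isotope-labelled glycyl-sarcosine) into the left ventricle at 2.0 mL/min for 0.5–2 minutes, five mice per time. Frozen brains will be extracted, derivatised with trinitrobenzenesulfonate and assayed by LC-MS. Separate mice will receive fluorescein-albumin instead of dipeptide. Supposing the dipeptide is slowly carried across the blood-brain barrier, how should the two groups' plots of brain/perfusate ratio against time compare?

Consider what a capillary endothelial cell experiences. Once the chest is opened, ventilation fails, and blood is soon replaced by buffer carrying glucose and albumin but much less oxygen. Neurons suffer quickly, but endothelium relies largely on glycolysis and its junctions should easily outlast two minutes. Provided surgery is prompt and the buffer warm and gassed, it remains a working barrier, and 2.0 mL/min is unlikely to impose damaging pressure.

Could the dipeptide itself open the junctions? It adds only 0.2 mOsm/L, whereas osmotic opening takes hundreds, and this small, hydrolysis-resistant molecule has no detergent character. Your albumin mice never encounter it, so they cannot formally exclude that effect, but it is too unlikely to change the prediction.

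The dipeptide first fills the vessels, then crosses slowly, with little time to return or break down before freezing. Albumin stays in the lumen.

You should therefore see a roughly flat albumin plot at the vascular volume, roughly 10–20 µL/g, and a glycyl-sarcosine plot rising approximately linearly above it, extrapolating to a similar intercept. Its slope estimates the influx clearance in µL/g/min. With slow transport, the groups may overlap at 30 seconds and will separate most clearly at two minutes.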